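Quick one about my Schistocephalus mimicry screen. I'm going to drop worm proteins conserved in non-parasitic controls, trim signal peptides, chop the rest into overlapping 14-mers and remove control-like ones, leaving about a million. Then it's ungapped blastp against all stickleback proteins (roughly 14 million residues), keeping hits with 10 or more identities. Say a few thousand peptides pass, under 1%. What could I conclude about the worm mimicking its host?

If this screen misled me despite its filters working, where would the error have entered? The non-parasitic controls remove sequences shared through ordinary conservation, but they don't tell me how often unrelated peptides match by accident. I need to estimate that background.

A million peptides against 14 million positions gives about 1.4 × 10^13 comparisons. With realistic amino acid frequencies, two unrelated residues match about 6% of the time. There are 1,001 ways to choose ten positions out of fourteen, so the probability of ten identities is about 1,001 × 0.06^10 × 0.94^4, or 5 × 10^-10. That gives roughly 7,000 chance hits. Even with all twenty amino acids equally common, I get about 1,000. BLAST's seeding and cutoffs will lose some, while repetitive and compositionally biased sequences will add others. For chance to be negligible, I would need a background of a few hundred at most, and my estimate is as large as the entire yield.

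Does removing control-like peptides help? I don't think it helps much, because failing to match a control proteome by accident says little about matching stickleback by accident. Nor would runs of adjacent hits reassure me, since overlapping 14-mers can count one lucky match several times.

So I could conclude nothing about mimicry from a few thousand hits, because that is about what a worm with no mimicry would give, even though it is under 1%. Real mimics may be on the list, but this threshold cannot distinguish them. I would mask low-complexity regions, merge overlapping hits, and run shuffled worm proteins through the identical pipeline. I would also compare against a non-parasitic flatworm withheld from the filtering, and use non-host fish to test host specificity. Requiring 12 identities would reduce the simple random expectation to a few hits, and any excess over those backgrounds would give me candidates worth testing.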